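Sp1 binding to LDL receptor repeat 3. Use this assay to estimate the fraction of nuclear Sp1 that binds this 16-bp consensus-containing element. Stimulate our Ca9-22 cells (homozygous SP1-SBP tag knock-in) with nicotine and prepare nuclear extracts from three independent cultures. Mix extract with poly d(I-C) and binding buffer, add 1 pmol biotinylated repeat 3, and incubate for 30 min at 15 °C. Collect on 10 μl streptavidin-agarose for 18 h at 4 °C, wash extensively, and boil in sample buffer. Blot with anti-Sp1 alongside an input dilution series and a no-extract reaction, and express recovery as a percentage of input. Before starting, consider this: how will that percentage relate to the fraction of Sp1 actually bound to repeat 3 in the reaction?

Let's draw every route by which Sp1 can reach the beads. The intended one runs from Sp1 to repeat 3, then through biotin to streptavidin. But our Sp1 carries SBP, the streptavidin-binding peptide, and because the knock-in is homozygous, essentially every molecule can bind the beads directly with nanomolar affinity.

Would the probe's biotin block that route? We add only 1 pmol, whereas 10 μl of beads offers roughly hundreds of picomoles of sites or more. Nearly all remain free, giving around micromolar sites in a typical reaction volume, far above the tag's dissociation constant. Over 18 hours we should capture most accessible Sp1, whether or not it has bound DNA.

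Do the other steps rescue us? Poly d(I-C) competes for nonspecific DNA binding but leaves the tag alone. Extensive washing removes ordinary weak sticking to agarose or the biotin label, making that a minor concern, but SBP is designed to survive washing. Boiling then releases Sp1 from both routes, and the antibody cannot distinguish them. Our no-extract reaction will look clean because it contains no Sp1.

The long cold incubation and washes also let DNA complexes rearrange and dissociate. With untagged protein, that would tend to make recovery an underestimate. Here, Sp1 that leaves the DNA can simply stay on the beads through its tag.

The percentage will therefore mainly measure tag capture and will probably greatly overstate the fraction bound to repeat 3. We should see similar recovery with no probe or a mutated probe. To fix this, we can attach the DNA first, saturate the remaining streptavidin with free biotin, and then add extract, or use untagged cells. We should confirm that no-probe and mutant-probe recovery is low, and still treat washed recovery as a relative measure. For the bound fraction in solution, a native gel shift blotted for Sp1 would come closer.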